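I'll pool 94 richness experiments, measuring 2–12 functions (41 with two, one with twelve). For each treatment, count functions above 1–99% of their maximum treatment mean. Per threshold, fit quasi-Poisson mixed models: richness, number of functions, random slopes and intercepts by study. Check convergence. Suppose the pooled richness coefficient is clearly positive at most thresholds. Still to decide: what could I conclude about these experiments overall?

It helps to picture what the organisms in these experiments experienced. Each grew among an assigned number of species, competing for or sharing resources until its plot or tank was measured. Some neighbours will have died and others become dominant, so the final richness may be below the assigned value. That is part of the treatment's outcome, though, and species loss would generally narrow the contrast between treatments. Your coefficient remains an effect of assigned richness over the duration of the experiments.

I did wonder whether one unusual study, such as the one with twelve functions or one with very high richness, could carry the result. It would have to outweigh 93 others with little or no average effect. Your log link expresses effects proportionally, the number of functions is a covariate, and random slopes limit how much weight even a very precise study can gain. A lone extreme slope would mainly increase the estimated variation between studies, making a clearly positive mean harder to obtain. Refitting without that study is easy, but I would expect little change.

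The other issue is how far the word multifunctionality stretches. With 41 studies measuring only two functions, and with related functions able to pass a threshold together, the count can rise without different species supporting different functions. That limits claims about mechanism but does not undo the increase. Likewise, neighbouring thresholds reuse the same data, so their agreement shows robustness to the cutoff and is not independent confirmation.

You could conclude that, on average across these experiments, richer treatments sustain more of the measured functions above a given fraction of their maximum, over most thresholds. Because richness was manipulated, a causal reading is reasonable. Report the exponentiated coefficient as the proportional gain per added species, along with the threshold range and the spread of study slopes, since a positive average need not hold in every system.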